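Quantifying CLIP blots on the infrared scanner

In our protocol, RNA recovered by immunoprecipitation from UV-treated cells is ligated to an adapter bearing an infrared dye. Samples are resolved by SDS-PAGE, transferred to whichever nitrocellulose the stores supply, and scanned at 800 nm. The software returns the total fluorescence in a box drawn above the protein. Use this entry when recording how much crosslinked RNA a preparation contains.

People usually count all boxed fluorescence as complexes, but nitrocellulose can also retain non-crosslinked RNA, sometimes contributing a fifth or more.

1. Run an equal, unirradiated sample alongside to reveal UV-independent signal.
2. Scan both together below saturation and subtract local background, so matching boxes are comparable.
3. Divide unirradiated by irradiated fluorescence to estimate that share. Above roughly 20%, an informal threshold, try another membrane.
4. Repeat whenever products change, because less contaminated membranes can retain more sample RNA.
5. Compare input-normalized libraries across products before rejecting one, because enrichment often survives visible background.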